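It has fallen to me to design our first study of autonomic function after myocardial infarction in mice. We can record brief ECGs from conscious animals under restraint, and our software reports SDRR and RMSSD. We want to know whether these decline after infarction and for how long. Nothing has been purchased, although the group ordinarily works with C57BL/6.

The detectable fall in heart rate variability depends mostly on where it starts. In a restrainer, C57BL/6 mice are already near the level that infarction would bring them to, probably because sympathetic drive predominates. C57BL/6 × 129/Sv F1 mice start some three to four times higher and fall by roughly 60–80%, ending at similar values. Buying our customary strain could thus hide the effect, which makes background my most important decision.

First, I will choose an F1 such as B6129SF1/J, using both sexes at three to six months. Pure 129 mice also have high variability, but their infarcted ventricles are prone to rupture.

Second, I will budget for losing about half of the infarcted animals, at 2.5 males or two females per survivor until I know our own mortality.

Third, I will test the premise, because experience elsewhere is mixed. After our intended acclimatisation, I will take ten-minute ECGs from hybrids and a few C57BL/6 mice, and proceed only if the hybrids are severalfold higher. Their spread will set the group sizes. Expecting the full decline in purchased hybrids against shams is an extrapolation, so I will assume a smaller one.

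Fourth, I will record before and ten minutes after giving 0.5 mg/kg atropine plus 1 mg/kg propranolol intraperitoneally. If the extra variability is autonomic, the gap will close. A lower RMSSD is insufficient by itself, since blockade roughly halves it in either background.

Fifth, I will compare infarcted and sham animals at 3, 7, 14 and 28 days, leaving out the first day because of surgery and buprenorphine.

Finally, I will not infer normal autonomic tone from an unchanged heart rate, since intrinsic slowing after infarction may cancel sympathetic acceleration.

If the group prefers to keep C57BL/6, I cannot promise a workaround. Habituation is unproven, and telemetry can also show no change.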